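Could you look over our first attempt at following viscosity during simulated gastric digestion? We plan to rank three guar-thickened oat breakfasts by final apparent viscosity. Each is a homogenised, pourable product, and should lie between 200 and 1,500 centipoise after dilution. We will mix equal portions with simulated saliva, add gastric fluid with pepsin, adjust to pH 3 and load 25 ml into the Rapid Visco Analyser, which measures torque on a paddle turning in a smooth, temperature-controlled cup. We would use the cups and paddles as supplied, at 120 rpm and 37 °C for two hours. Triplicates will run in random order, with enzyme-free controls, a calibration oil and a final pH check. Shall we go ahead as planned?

The number you will rank is paddle torque converted to centipoise. For it to represent the digested breakfast, the sample has to grip the cup and paddle, stay uniform, produce measurable drag and remain under the intended gastric conditions.

Could torque fall while the bulk stays thick? A stiff gel or coarse porridge can slide on a watery film at a smooth wall, or let the paddle carve a cavity. Your products are homogenised, pourable and further diluted, so they should circulate, and I see no case for roughened cups. Settling is also unlikely to matter with fine particles in a continuously stirred guar solution.

Could the signal become too small? Salivary amylase can thin oat starch quickly, and I know this instrument becomes imprecise at a few tens of centipoise. However, your expected minimum is 200, and neither amylase nor pepsin cleaves guar or oat beta-glucan. Much of the thickening should survive, while the enzyme-free controls will show how much digestion removes.

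The cup could also alter the sample. The standard ones are aluminium, which is something I know about the equipment, and acid attack could raise the pH and release metal ions. At pH 3 and 37 °C for two hours, though, attack should be slight, the oat protein provides buffering, and neutral guar is fairly insensitive to those ions in acid. Your final pH check would reveal any drift large enough to hamper pepsin. Evaporation at this temperature should be small and similar across products.

That leaves the conversion itself. Guar thins with shear whereas calibration oil does not, so the value belongs to this paddle at this speed, and the order might differ at another. But you are asking for apparent viscosity under one common condition, which is exactly what this gives you. Randomised triplicates will show whether the gaps exceed the variation between runs.

I am fairly confident that none of these routes will distort your ranking. Yes, go ahead as planned.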